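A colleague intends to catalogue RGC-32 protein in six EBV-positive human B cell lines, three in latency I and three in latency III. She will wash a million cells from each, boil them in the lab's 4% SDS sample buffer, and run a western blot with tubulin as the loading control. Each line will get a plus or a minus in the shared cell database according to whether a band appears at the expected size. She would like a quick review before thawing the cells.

The plan needs one change before any cells are lysed: add 300 mM NaCl to the sample buffer. As written, it risks giving a minus to latency I lines that contain a small amount of RGC-32. Standard SDS lysis can miss that protein, whereas the salted buffer shows it as a weak band and also intensifies the latency III bands.

Her controls would not warn her. Tubulin could be perfectly even and the latency III lanes positive while the low expressers still looked empty. Even loading says little about how much of a particular target was recovered.

The revised procedure is as follows.

1. Prepare buffer with final concentrations of 300 mM NaCl, 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. No pilot against the old recipe is needed, because the benefit is known for this protein in this type of cell.

2. Lyse all six counted pellets in equal volumes of it, shearing and boiling them alike. Reserving salt for the weak lines would make the lanes incomparable.

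3. Load the same number of cell equivalents per lane on a single blot, keeping tubulin as planned.

4. Collect short and long exposures, and judge relative strength from those that are not saturated. The latency I signal will still be slight, however abundant the mRNA.

5. Check that newly visible faint bands diminish after RGC-32 knockdown, to exclude antibody cross-reaction.

The database should record the buffer and replace plus and minus with more informative entries. She should enter a strong specific band as "expressed" and a confirmed faint one as "low". Any line that stays blank while the latency III lanes work should be entered as "undetectable in SDS buffer with 300 mM NaCl".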